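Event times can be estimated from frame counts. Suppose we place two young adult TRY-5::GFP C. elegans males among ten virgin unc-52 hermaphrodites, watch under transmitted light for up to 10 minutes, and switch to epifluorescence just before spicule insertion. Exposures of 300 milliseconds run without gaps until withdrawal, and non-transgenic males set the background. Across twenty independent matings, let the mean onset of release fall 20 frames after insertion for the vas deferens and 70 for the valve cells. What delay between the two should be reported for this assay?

With gapless 300 millisecond exposures, each frame represents 0.3 seconds. Mean onset therefore falls 6 seconds after insertion for the vas deferens and 21 seconds after insertion for the valve cells. Both are measured from the same event in the same recordings, so any error in identifying the insertion frame cancels in the difference.

One possible distortion is that a dimmer source becomes detectable later than a brighter one, particularly as GFP bleaches. To account for the separation, however, valve release would have to go unnoticed for about 50 frames. Discharge of a concentrated store, judged against non-transgenic background, is more likely to be uncertain by a few frames, or roughly a second. Frame sampling itself adds no more than about 0.3 seconds.

Blue excitation light can also disturb worms. Here it begins only just before insertion, and the events fall within about the next 21 seconds of a mating that is already under way. Nothing described suggests interrupted transfer, and any modest effect on pace belongs to the stated assay conditions.

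The delay to report is (70 − 20) × 0.3 seconds, or about 15 seconds, with vas deferens release preceding valve cell release. Its uncertainty should come from the twenty within-mating differences.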